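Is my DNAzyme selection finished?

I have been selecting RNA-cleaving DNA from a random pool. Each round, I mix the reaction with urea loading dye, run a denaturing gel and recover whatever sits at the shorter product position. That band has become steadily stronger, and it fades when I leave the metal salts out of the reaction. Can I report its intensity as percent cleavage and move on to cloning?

**Best answer:** You could be counting uncut DNA as cleaved. Reaction salts let some guanine-rich strands fold, even in urea, and run with the product. They too would enrich and need metals.

Quench with twofold EDTA over divalent metal, ethanol-precipitate, wash with 70% ethanol and dissolve in 7 M urea with EDTA and no added salt. Heat at 90 °C for five minutes and load immediately, because refolding takes only minutes.

Before cloning, elute your band, heat it without salt and rerun it straight away. Anything returning to full length was intact.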